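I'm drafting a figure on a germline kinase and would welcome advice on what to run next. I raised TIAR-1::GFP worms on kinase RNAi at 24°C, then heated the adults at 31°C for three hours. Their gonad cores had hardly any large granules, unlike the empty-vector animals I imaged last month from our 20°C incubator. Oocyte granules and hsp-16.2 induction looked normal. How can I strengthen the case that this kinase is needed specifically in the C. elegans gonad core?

First repeat the knockdown with everything reared at 20°C. Although 24°C is customary for germline reporters, it can produce your entire phenotype without RNAi, including the normal oocytes and hsp-16.2 response.

Hatch worms onto kinase and empty-vector bacteria side by side, keep them fed, and monitor the incubator. Confirm that knockdown still works at 20°C. If the GFP silences, use a knock-in or stain CGH-1. Briefly cooling your existing animals is not a dependable shortcut.

Choose mid-L4s, leave them 18–20 hours at 20°C, and then immerse sealed, seeded plates at 31°C for three hours, reserving unheated controls. Image right afterward. Classify core granules as large, small or absent against cutoffs from 20°C pilots, skipping perinuclear P granules and scoring oocytes apart.

Nearly all heated vector animals should have large granules. If the knockdown still lacks them, you have a case for the kinase. If they return, rearing probably explains your figure. Evidence on this temperature effect is still sparse, so add a vector plate grown at 24°C to test that explanation directly.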